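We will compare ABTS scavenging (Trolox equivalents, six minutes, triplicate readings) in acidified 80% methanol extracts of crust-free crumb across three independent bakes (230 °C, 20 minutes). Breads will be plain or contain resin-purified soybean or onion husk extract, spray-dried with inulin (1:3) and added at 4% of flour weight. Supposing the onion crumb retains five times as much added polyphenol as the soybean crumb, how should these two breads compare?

Your two enriched breads differ in the kind of polyphenol as well as the amount, and Trolox calibration won't cancel that. Onion husk supplies mainly quercetin and its derivatives, whereas soybean supplies mainly isoflavones. Both react with ABTS, at different rates and with different yields at six minutes. To erase a fivefold difference in retained amount, however, the soybean compounds would need to be about five times as active per unit. Quercetin is a strong scavenger that generally matches or exceeds isoflavones, especially their glycosides, so this difference is more likely to widen the gap.

Recovery might not cancel either, because quercetin can bind to gluten and starch. But onion recovery would have to fall to roughly a fifth of soybean recovery, or lower, to produce a tie. Acidified 80% methanol is a good solvent for both classes, so that is unlikely, and baking losses are already included in your supposition.

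The crumb also contributes its own signal from wheat phenolics, amino acids and a few Maillard products. The plain loaf is a slightly imperfect blank because it lacks inulin, but both enriched breads contain the same amount, and removing the crust excludes most browning products. Your dose is 1% extract on flour weight, or roughly 6 mg per gram of fresh bread, so the onion contribution should stand well above that background. The background will still compress the ratio. For illustration, a baseline of 1 with additions of 1 and 5 gives totals of 2 and 6, only a threefold difference.

You should expect the onion bread to show clearly higher ABTS scavenging than the soybean bread, with soybean closer to plain. The difference need not be fivefold. Compare their increases over the plain crumb from the same bake, per gram of dry matter, where onion's advantage could well reach or exceed fivefold.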